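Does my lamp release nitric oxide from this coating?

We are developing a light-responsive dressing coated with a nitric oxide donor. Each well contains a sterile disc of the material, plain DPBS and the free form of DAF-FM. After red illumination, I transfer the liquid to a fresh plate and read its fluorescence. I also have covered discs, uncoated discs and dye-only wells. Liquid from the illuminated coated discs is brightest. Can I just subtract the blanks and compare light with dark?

Best answer: Yes. Plain DPBS becomes a concern when living cells generate the signal, because their response to red light can vanish without respiratory fuel or change sign with a different one. Your wells contain only a material, buffer and dye. Nothing is respiring, so there is no reason to add pyruvate or compare fuels.

Subtract from each coated-disc reading the uncoated-disc blank that received the same lighting. Then take the corrected light value minus the corrected dark value, and report the mean and confidence interval across independently prepared batches. Keep temperature, pH and incubation time matched, since warming alone can speed donor breakdown.

Use the dye-only wells to confirm that the lamp does not produce the increase by itself, and check that a nitric oxide scavenger suppresses the signal. If both checks pass, the ordinary reading holds, and light is promoting release from your coating. The fluorescent product builds up over time, so collect several time points and fit a slope if you also want relative release rates.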